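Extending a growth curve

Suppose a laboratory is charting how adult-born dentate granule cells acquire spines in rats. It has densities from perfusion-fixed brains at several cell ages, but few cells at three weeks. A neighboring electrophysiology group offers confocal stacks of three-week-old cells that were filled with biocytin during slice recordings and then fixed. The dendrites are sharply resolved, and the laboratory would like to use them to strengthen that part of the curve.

The donated cells were patched in slices while still immature, whereas all the others were fixed in the intact brain. In mice, young granule cells handled this way can show little more than half the perfusion-fixed density. Adding such cells to the curve could create a false developmental delay.

Sharp images offer no protection. New spines may retract during slicing or filling, although that mechanism is unproven, and dye cannot reveal a spine that has gone. The spine gains known from CA1 slices concern unpatched neurons of another type and should not be assumed here.

Plot the two preparations separately, and strengthen the curve with more perfused animals. To relate the datasets, match cell age and dendritic layer, then divide mean filled density by mean perfused density. The provisional mouse factor, 0.56, rests on little evidence and has not been established in rats, so use the measured quotient. If treatments are added later, compare each with controls prepared identically. The loss appears roughly proportional, so ratios should transfer better than spines per micrometer.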